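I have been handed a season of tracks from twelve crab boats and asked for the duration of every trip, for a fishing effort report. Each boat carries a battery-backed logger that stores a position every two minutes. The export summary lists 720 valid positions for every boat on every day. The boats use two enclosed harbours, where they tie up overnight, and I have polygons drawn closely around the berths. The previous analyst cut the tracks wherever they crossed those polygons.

My first question is whether a boat could have come home without the data showing it. That happens when units stop reporting around port. Two trips then become one, and I would need to infer the call from distance, speed and gap length, supported by landings.

But 720 positions a day at two-minute spacing is the full count. These loggers never went silent, and every overnight stay must contain hundreds of positions inside a polygon. There are no hidden calls to recover, so I will keep the previous analyst's method.

I will sort by boat and time and remove any position that implies an impossible speed. A trip will start at the first position outside a polygon and end at the next one inside. I will discard fragments of about four records or fewer, which usually come from jitter across the edge. Because the polygons hug the berths, travel to the boundary is negligible.

After plotting a few of the longest and shortest trips, I will report the durations as good to within a few minutes.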